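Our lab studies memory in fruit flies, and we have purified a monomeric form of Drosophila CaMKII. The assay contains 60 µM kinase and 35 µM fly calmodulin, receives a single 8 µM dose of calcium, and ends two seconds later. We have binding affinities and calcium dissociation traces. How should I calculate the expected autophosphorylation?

Most people would start by computing four-calcium calmodulin from an equilibrium equation. With so little calcium and time, that can exaggerate phosphorylation roughly a hundredfold. Excluding partly loaded calmodulin from binding pushes the answer down only severalfold, so the errors do not cancel.

Instead, integrate rate equations for the fast N-lobe and slow C-lobe, each holding zero to two ions. Let all nine states bind kinase, conserve your 8 µM calcium, and make paired subunits phosphorylate 10 to 20 times slower with just one lobe filled. These factors are unvalidated in flies, so fit your traces and compare both calculations.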